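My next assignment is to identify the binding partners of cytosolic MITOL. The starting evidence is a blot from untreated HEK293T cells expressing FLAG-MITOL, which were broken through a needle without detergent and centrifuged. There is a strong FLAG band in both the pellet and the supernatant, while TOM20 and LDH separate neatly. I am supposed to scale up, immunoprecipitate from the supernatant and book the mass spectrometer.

Before looking for partners, I need evidence that this pool exists in living cells. Tagged MITOL can leave mitochondria during fractionation despite spanning the membrane four times, and TOM20 can stay behind. I could end up cataloguing proteins that it met in the tube.

Continued extraction by p97/VCP is a plausible cause. I will therefore repeat the preparation quickly on ice with 10 µM NMS-873, a p97 inhibitor, in the lysis buffer only, alongside a vehicle control. After clearing nuclei, I will spin at 3,000 × g and then 100,000 × g and blot equal cell equivalents. The released share is the final supernatant divided by the sum of that supernatant and both pellets, and the sum should match the input.

A drop with inhibitor would suggest that the preparation creates soluble MITOL. The drug's own contribution is unproven, so an unchanged band calls for a titration and a check on whether release increases with standing time. The booking can wait until imaging of intact cells, ideally endogenously tagged, supports a cytosolic pool.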